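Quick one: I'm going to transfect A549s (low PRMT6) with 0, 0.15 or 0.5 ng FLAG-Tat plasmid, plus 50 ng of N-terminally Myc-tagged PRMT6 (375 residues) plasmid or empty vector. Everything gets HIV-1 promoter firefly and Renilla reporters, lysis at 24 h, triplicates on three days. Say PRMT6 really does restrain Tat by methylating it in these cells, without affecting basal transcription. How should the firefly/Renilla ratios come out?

Let's put Tat dose on the horizontal axis and firefly/Renilla on the vertical. Without Tat, the HIV-1 promoter gives a low signal because elongation is inefficient. Tat binds TAR and recruits P-TEFb, so our empty-vector curve climbs with dose. Methylation of Tat's basic region weakens that interaction, so under your assumption each dose behaves like a smaller one.

Could we hide that by saturating the reporter? We would need enough unmethylated Tat left to drive it fully. With only 0.15 or 0.5 ng of Tat plasmid, and roughly 330 or 100 times as much PRMT6 plasmid, that seems unlikely, and a clear rise between the two doses would confirm headroom. Low endogenous PRMT6 helps the contrast, and 375 residues is the full-length enzyme, which should tolerate a small N-terminal tag.

We should also consider the denominator, since PRMT6 regulates transcription and could shift Renilla. To conceal a twofold inhibition, it would have to halve Renilla. With basal firefly transcription unchanged, that would double our zero-Tat ratio, so the design already exposes it, and we have no particular reason to expect it.

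So we should see two curves that start together and then separate. At zero Tat, the ratios should be low and about equal with PRMT6 or empty vector. At 0.15 and 0.5 ng, both should rise, but the PRMT6 ratios should be lower at each dose, giving less fold activation over their own zero-Tat baseline. We can't predict the size of the gap, and the percentage inhibition may narrow at 0.5 ng if the reporter is approaching its ceiling. That pattern would fit your hypothesis, while attributing it specifically to methylation would take a catalytically inactive PRMT6 that fails to reproduce it.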